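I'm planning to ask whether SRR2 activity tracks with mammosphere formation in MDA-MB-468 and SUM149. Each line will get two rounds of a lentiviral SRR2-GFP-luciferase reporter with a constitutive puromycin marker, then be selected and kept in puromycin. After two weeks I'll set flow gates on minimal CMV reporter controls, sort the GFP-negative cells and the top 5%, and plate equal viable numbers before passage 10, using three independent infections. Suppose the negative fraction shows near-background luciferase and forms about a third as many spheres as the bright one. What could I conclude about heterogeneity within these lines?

The signal begins with an integrated provirus, so a dark cell might simply lack one. To explain the negative fraction, such cells would have to survive in bulk, but two weeks of effective puromycin removes untransduced cells, and continued selection removes those that lose the vector. Deletion or silencing of the reporter alone remains possible, though it is unlikely to dominate at early passage.

The provirus is then transcribed at a level that depends on copy number and integration site as well as SRR2 activity. The top 5% will probably be enriched for multiple copies. However, random integration would have to track sphere formation in three independent infections to produce a threefold difference, which is unlikely. Low luciferase confirms that the dark cells make little reporter, although it comes from the same cassette as GFP.

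Sorting leaves the intermediate cells behind, and plating equal viable numbers largely removes dead cells as an explanation. The final ratio therefore compares two extremes.

The result would support functional heterogeneity within each line showing it: cells with high SRR2 reporter activity form about three times as many spheres as reporter-negative cells. The reporter enriches for this capacity, which negative cells also possess. It would not establish that Sox2 causes the difference or that the fractions are fixed lineages.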